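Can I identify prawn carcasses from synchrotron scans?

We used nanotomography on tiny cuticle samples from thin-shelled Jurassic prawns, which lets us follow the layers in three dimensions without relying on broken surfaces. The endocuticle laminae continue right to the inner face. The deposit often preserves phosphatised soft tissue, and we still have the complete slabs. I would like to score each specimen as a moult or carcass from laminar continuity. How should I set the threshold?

No threshold is justified yet. Moults of thin-shelled prawns can retain their innermost laminae, so sharper imaging may simply show you an intact moult more clearly. The expectation of lost layers comes from heavily calcified lobsters. Its failure rate in prawns is unknown, and continuity does not justify even "probable carcass".

Go back to the slabs and establish that similar prawns in those beds regularly preserve muscle. Look for it across each body with white light and 365 nm ultraviolet. Both tissues glow, so verify empty-looking bodies with spectra from several areas of about one square millimetre, using a 410 nm long-pass filter. Normalise each to its peak and compare with muscle and cuticle references from your deposit.

Anything containing muscle is a carcass. A well-exposed body lacking the expected muscle is a moult, particularly if the carapace is gone while sternum, limbs and pleon remain joined. That last clue requires calm water and rapid covering. Leave other specimens indeterminate. You can then test your continuity scores against these independent assignments.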